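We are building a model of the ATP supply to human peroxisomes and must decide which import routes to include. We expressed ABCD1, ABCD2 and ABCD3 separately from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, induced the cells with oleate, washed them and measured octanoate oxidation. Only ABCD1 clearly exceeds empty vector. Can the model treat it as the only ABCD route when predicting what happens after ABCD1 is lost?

Most people would assign ABCD2 and ABCD3 zero ATP flux. But the gain over vector reflects ATP delivery, which depends on available transporter. Oleate becomes oleoyl-CoA, which apparently occupies these two proteins even after washing, while ABCD1 prefers longer chains. Zero gain can therefore conceal real capacity.

It follows that you should regrow every strain on 2% ethanol without oleate or Tween 80, which leaves enough β-oxidation to measure. Choose routes using gain = transporter rate − ethanol-grown vector rate. Competition remains an inference, so check whether restoring oleate shrinks the gains.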